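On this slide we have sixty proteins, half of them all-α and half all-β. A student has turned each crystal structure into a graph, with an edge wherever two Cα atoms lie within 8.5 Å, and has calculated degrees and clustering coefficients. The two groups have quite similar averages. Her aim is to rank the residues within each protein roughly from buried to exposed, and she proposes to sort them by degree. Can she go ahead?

Yes, she can. Remember when a radius this long causes trouble: you are trying to tell all-α from all-β by mean degree and clustering, and both folds fill with triangles. For that job you would scan radii and look closely around 5.5 Å.

But she is ranking burial inside individual proteins. A generous radius suits that purpose, because core residues have neighbours on every side and surface residues have fewer. Similar class averages cost her nothing. She keeps 8.5 Å, counts each residue's neighbours, and reads higher counts as probably more buried.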